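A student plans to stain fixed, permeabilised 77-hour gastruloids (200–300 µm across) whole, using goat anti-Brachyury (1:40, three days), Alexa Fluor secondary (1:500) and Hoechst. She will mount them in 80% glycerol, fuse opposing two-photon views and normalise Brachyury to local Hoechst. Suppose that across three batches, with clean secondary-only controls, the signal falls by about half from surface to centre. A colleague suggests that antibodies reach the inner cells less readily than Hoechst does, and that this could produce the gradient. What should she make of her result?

Your colleague's idea is best judged by following an antibody inwards. It is far larger than Hoechst, must cross fixed tissue, and can be captured by Brachyury on the way. Neither Hoechst normalisation nor a secondary-only control would reveal a shortfall. However, it has only 100–150 µm to travel through permeabilised cells. At a rough diffusion coefficient of 1–10 µm²/s, that takes hours at most, and it has three days. Binding slows its advance, but a 1:40 bath is a generous supply against a transcription factor. To halve the central signal, it would need to be delayed more than tenfold, and probably much more. That is possible with very abundant antigen, but unlikely here. The secondary makes the same journey, so it needs at least an overnight incubation.

The emitted light must then get out, and deep signal is attenuated. Glycerol clearing, opposing views and local normalisation remove much of that loss. Any colour-dependent remainder should usually dim blue Hoechst more than a longer-wavelength Alexa dye, raising the central ratio, so it would not explain a fall.

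She should read the result as most likely a real radial gradient, with about half as much Brachyury per unit DNA in the centre at the time of fixation. That is biologically reasonable, since outer and inner cells have different contacts and signalling environments. The exact factor is approximate. If she wants to answer the objection directly, she can stain cryosections from one batch, where all cells are equally exposed, and I would expect the gradient to persist.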